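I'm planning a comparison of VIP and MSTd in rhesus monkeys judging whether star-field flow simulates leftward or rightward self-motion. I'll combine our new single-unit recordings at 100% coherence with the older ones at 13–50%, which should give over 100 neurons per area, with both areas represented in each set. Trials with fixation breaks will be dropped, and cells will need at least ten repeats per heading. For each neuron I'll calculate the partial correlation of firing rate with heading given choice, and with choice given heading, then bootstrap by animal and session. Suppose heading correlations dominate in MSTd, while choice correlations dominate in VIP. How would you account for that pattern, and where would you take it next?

A choice partial correlation picks up any firing associated with the report that a linear heading term leaves unexplained. Even a purely sensory neuron could show one if its tuning were step-like, because choice would absorb the nonlinearity. Over a narrow heading range, however, tuning is usually near linear, and this artefact would hardly make choice dominate selectively in VIP. Comparing choices within each heading would confirm that.

Coherence matters too, since weaker motion reduces heading signals and so raises the relative weight of choice. To create your pattern, VIP would have to be sampled much more heavily at low coherence. With both areas in each set, that is unlikely to explain it, and you can check the contrast within each.

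Finally, choice is tied to the reporting movement, so VIP could be reflecting motor preparation or spatial attention. That is plausible, but it concerns the signal's origin and leaves the area difference standing.

I would read MSTd as mainly representing the visual evidence, and VIP as mixing heading with a strong decision-related signal, probably largely top-down. Large choice correlations need not mean that VIP drives the judgement.

Next, test whether each cell's heading and choice preferences agree. Simple feedforward readout predicts alignment, whereas an added feedback signal can be unrelated or opposed. Look for choice signals arising later than heading signals, then vary the response mapping to separate decision from movement. Reversible inactivation would test causality, and I would expect MSTd inactivation to impair thresholds more.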